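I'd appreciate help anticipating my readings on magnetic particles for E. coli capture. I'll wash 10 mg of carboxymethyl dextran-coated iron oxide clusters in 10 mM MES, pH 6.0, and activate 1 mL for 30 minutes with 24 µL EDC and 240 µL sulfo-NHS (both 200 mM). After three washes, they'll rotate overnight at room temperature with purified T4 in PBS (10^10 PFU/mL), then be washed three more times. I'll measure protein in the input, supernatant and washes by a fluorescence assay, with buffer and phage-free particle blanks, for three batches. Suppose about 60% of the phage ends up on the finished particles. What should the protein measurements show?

The supernatant and washes together should contain about 40% of the input protein. As a rough estimate, 10^10 T4 particles carry 1.5 to 2 µg, so use an assay range that reads well below 1 µg/mL.

Some retained phage could be adsorbed without being covalently coupled, but either kind of attachment removes the same protein from solution. That distinction would matter for a claim about bond chemistry, and it leaves these readings unchanged.

After blank subtraction and volume correction, expect roughly 0.6 to 0.8 µg recovered per millilitre of input, mostly in the supernatant, with washes falling towards background. By difference, about 60% is on the particles.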